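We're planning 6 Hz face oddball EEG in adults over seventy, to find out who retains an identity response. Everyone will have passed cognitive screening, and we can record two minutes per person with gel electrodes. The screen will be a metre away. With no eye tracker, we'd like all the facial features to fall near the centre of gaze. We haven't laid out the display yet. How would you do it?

Undetected dementia is the obvious concern at this age, but your screening goes a long way towards covering it. What catches my attention is the wish to fit a whole pattern into central vision, because that means making it small. A small pattern shown for an instant can evoke much less discrimination, possibly because its distinguishing details are lost on the viewer.

In young adults, shrinking faces to 3° leaves only about one in seven significant at all of five fixation positions, and central fixation gives no protection. I suspect older viewers would fare no better, although that needs checking. You could then attribute to ageing an absence that your display had produced.

Let the features spread out. Make the faces at least 6.7° tall, about 12 cm at your distance, since that is where detection levels off in the young. Put the cross just below the nasion, which is a fair compromise on limited evidence. Before the main run, try 6.7°, 8.5° and 12° in some older volunteers, and adopt a size beyond which detection no longer improves. Even young adults miss about one time in seven at 6.7°, so arrange to retest nonresponders at other positions.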